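Dear colleague,

Reagents respond to everything in a sample, including things that stop them doing their job. People who study chondroitin sugars meet this when nucleic acids come through their purification and inhibit the enzyme that shortens the chains. Even overnight, the products can remain too long for the usual search to find, unless a nuclease is used first. That brings me to your proposal.

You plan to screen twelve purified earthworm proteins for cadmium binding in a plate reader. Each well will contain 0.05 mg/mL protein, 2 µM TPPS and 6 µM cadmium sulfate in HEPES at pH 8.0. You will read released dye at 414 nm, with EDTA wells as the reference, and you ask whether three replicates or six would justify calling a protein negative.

Your reference wells are cleaner than your test wells, and any suppression will recur in every replicate. Your vulnerable reagent is the dye, and your counterpart to the nucleic acid is protein, which can bind metal-free TPPS and move its band toward the cadmium complex at 432 nm. I can only suspect this of your particular proteins, but six wells could agree beautifully on a false negative.

You can hardly digest away the thing you are testing, so spend your first plate on SDS, which suppresses the binding of dye to protein. Scan cadmium-free TPPS from 400 to 450 nm with and without each protein, both with and without 0.1% SDS. The detergent should keep the peak at 414 nm. If it does, include it throughout and run triplicates, giving the spare wells to EDTA plus protein. Since detergent may disable some binders, confirm important negatives by calorimetry without dye or SDS.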